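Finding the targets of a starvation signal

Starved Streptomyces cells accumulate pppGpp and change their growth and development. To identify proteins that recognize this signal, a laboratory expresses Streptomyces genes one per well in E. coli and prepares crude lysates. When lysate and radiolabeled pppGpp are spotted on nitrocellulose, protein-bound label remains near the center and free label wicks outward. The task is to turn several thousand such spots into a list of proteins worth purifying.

The most important decision is to assay the whole collection both with and without unlabeled GTP. Many GTP-binding proteins also accept pppGpp. Host copies contribute background, and overexpressed ones can broaden a plate's distribution until a selective binder misses the threshold. Competition applied only to hits cannot recover it.

At a shared site, GTP multiplies the probe's apparent Kd by 1 + [GTP]/Kd(GTP). It should thus weaken the interfering binding with little effect on selective sites. It also conceals true targets that accept both nucleotides, which is why both conditions are needed.

1. Pilot empty vector, a GTPase and a known selective binder with and without 100 µM GTP. The first two signals should drop while the third remains well separated. Otherwise, titrate GTP.
2. Reserve lysate for both complete passes before allowing any for repeats.
3. Combine 10 µL lysate with 10 µL of roughly 0.2 nM ³²P-pppGpp in 10 mM Tris pH 7.5, 100 mM NaCl and 5 mM MgCl₂. Include 100 µM GTP in one pass.
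4. Incubate for 10 minutes at room temperature, spot about 2 µL, dry and image.
5. Compute fraction bound as (inner signal − inner area × outer-ring signal per area)/total signal.
6. Compute Z = (fraction bound − plate mean)/plate standard deviation for each plate and condition, excluding added controls.
7. Retain every well exceeding 2.5 in at least one condition.
8. Treat hits that survive or appear with GTP as possibly selective, and those that disappear as probable GTP binders. Examine raw fractions, because reduced scatter alone increases Z.
9. Confirm candidates using purified-protein binding curves and unlabeled competitors.

The evidence for this design is narrow, and its proposed mechanism has not been tested separately. The usual number of additional targets is unknown, and clean lysates should benefit less. Finally, 100 µM is only a working concentration, and binding that withstands it may still yield to the millimolar GTP inside cells.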